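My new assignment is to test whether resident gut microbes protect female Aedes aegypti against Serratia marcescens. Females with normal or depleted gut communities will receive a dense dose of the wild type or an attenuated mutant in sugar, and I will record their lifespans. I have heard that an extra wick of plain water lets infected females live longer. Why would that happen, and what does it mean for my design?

The effect is real, but its cause has not been settled. The wick might relieve dehydration. It might also mean that females swallow fewer bacteria and reinfect themselves less often. I need a design that works whichever explanation, if either, is right.

What I can build on comes from one isolate and its mutant at high dose. Water adds a few days to median survival with the wild type and close to two weeks with the mutant. The mutant is milder either way, but the size of the difference depends on the wick. Whether protection by gut microbes also depends on it is something I must find out.

My steps will be these.

1. I will give each kind of female the wild type, the mutant or sterile sucrose, each with and without separate water. That makes twelve groups in replicate cups and takes twice the mosquitoes. This is the step that matters most.
2. I will take females aged 5 to 7 days and withhold sugar and water for 24 hours.
3. On days 0 and 2, I will offer bacteria at an OD600 of 80 in 10% sucrose, with sucrose alone for controls.
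4. At 24 to 48 hours, I will plate six guts per group on agar selective for my strain. I need at least four positives in each exposed group and none in controls. Passing shows early infection, without showing that doses matched or that the bacteria persist.
5. I will follow survival and report the difference between normal and depleted females separately for each water condition.

To simplify later runs, I would first need replicate cups from one cohort, fed wild type, mutant or plain sucrose, to show that water alters neither survival nor the strain gap. A change in either means keeping both conditions. For now, I am rearing enough females for all twelve groups.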